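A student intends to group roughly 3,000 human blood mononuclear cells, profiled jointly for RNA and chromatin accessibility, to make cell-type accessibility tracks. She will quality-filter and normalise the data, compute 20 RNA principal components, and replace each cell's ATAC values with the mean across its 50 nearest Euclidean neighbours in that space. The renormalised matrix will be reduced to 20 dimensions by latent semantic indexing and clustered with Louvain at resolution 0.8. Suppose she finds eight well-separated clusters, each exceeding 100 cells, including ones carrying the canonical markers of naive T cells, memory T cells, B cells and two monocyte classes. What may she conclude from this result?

Let's trace where the separation comes from. Each ATAC profile is an average over RNA neighbours, so cells with similar RNA share much of their input. We would expect the resulting clusters to echo the RNA structure and look tighter than the raw measurements. That would undermine a claim of independent confirmation by chromatin, but her aim is to group cells for tracks, and RNA is a sound guide for that.

Could the choice of 50 neighbours be deciding the answer? Serious blurring arises when a population is smaller than the neighbourhood or poorly resolved in RNA. Her clusters all exceed twice that size, and the named ones match populations that are normally distinguishable in blood. Using somewhat fewer or more neighbours might shift the naive–memory boundary or change the exact cluster count, but it is unlikely to remove those identities. Rare types, such as dendritic cells, could still be absorbed.

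Next we ask what differs between tracks besides cell type. Clusters differ in cell number, depth and the fraction of reads in peaks, and scaling to total reads does not cancel all of that. A track from 100 cells will miss weak peaks visible in one from 800. This matters for subtle differences and apparent absences, but it should not overturn strong lineage-specific peaks.

She may conclude that she has recovered the major expected blood populations and has a reasonable grouping for cell-type accessibility tracks. She should build them by pooling each cluster's original fragments, normalise for depth, and compare at matched depth when a weak peak matters. We would describe the clusters as RNA-guided, without taking their sharp separation as evidence that ATAC alone resolves them or that there are exactly eight cell types.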